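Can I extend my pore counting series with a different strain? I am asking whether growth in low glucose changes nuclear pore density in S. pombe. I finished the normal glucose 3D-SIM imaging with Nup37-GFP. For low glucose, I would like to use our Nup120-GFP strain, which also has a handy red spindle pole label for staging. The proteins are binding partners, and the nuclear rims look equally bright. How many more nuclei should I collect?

No number of nuclei would separate glucose from marker in that design. Tagged nucleoporins can give consistently different counts even when they are equally bright partners, for reasons still unknown.

Grow the Nup120-GFP strain in both media and image both cultures in each independent experiment, choosing cells at the same stage. With detection settings fixed, calculate each nucleus's density as spot count divided by convex hull area. Divide that by the mean for the normal glucose culture from the same experiment, and report those ratios across replicates. You need the control every time because counts shift between replicates even with one marker.

While establishing this new baseline, run Nup37-GFP alongside in normal glucose. Some pairs agree well, and the evidence for offsets rests on few replicates, so measure yours. If Nup120-GFP reads lower, that alone means neither fewer pores nor a faulty tag.

For confirmation, repeat the two-medium experiment with Nup37-GFP and see whether its ratio agrees.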